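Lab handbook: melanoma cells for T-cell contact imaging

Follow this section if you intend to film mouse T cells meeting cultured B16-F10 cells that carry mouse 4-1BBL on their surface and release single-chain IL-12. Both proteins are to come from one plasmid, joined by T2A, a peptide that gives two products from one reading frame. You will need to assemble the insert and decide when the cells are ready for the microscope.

1. Place 4-1BBL ahead of T2A and IL-12. Putting it last preserves its receptor-binding end, but in cultured B16-F10 cells this nearly abolishes its surface staining, for reasons still unclear.
2. Keep the ligand's anchor and add no signal peptide, because the anchor already directs it into the membrane. Remove its stop codon so that translation continues.
3. Give IL-12 its leading signal peptide, for secretion, and the final stop codon.
4. Transfect 600 ng total DNA per well seeded with 10,000 cells. Include separate plasmids as the benchmark and empty vector for background, at that same total.
5. At 48 hours, stain intact cells for 4-1BBL by flow cytometry and assay the medium by IL-12 ELISA. You need both because cytokine secretion persists even when surface ligand is missing. Expect a ligand-positive share near the benchmark. If both readings are low, check transfection.
6. Allow for weaker stimulation. These cells induce about sixfold less interferon-gamma from spleen cells than cells given separate plasmids, which alone is no reason to reject the construct. Once both products are confirmed, begin imaging.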